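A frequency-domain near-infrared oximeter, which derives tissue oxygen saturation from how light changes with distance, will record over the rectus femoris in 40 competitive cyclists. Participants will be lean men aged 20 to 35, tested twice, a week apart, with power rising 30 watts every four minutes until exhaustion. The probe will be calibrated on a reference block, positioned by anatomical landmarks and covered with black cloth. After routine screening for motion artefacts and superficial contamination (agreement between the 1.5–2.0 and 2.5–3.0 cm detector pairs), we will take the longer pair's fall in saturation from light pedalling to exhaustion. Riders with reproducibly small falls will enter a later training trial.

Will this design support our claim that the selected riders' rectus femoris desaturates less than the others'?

Light reaching the rectus femoris must first cross skin and fat, so riders with small and large falls may differ in what covers the muscle. At separations of 2.5 to 3.0 cm, sensitivity lies mostly within the top 1 to 1.5 cm. Even among lean men, the covering layer on the front of the thigh can range from roughly 3 to 10 mm. Fat uses little oxygen and changes little in saturation during exercise, so a thicker layer shrinks the recorded fall for the same change in muscle.

Frequency-domain measurement accounts for scattering, and using several distances suppresses the influence of a thin surface layer. However, the usual calculation assumes uniform tissue, and block calibration cannot correct for individual anatomy. Agreement between detector pairs might seem to close this gap, but their sampling volumes overlap. They can agree because both mostly see muscle, or because both are heavily influenced by fat. The screen could therefore pass the very riders whose signals are most diluted.

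Repeating the test reduces selection by chance, and landmarks limit placement error, so neither is a major concern. Fat thickness will barely change in a week, though, and its effect would be highly reproducible. Choosing consistently small falls could thus favour riders with thicker thigh fat.

Unequal effort could also produce small falls, but competitive cyclists completing the same protocol to exhaustion twice are unlikely to stop far short on both occasions. Ambient light is dealt with by the cloth.

As it stands, the design does not support the claim, because there is a substantial risk of selecting on overlying tissue. The optical effect is well established, although its size in this group is unknown. Skin and fat thickness should be measured by ultrasound at the probe site, and riders selected only if their falls remain small relative to others with a similarly thin covering.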